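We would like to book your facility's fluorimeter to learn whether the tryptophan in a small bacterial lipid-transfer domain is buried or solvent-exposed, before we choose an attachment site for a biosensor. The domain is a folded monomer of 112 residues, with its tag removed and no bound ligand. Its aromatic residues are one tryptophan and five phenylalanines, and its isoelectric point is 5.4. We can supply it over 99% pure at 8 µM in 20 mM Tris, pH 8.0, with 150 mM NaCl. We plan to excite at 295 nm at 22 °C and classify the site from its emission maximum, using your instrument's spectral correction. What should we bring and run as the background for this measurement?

The detector will count any light leaving the cuvette at the selected wavelength, so I need to consider what besides tryptophan could contribute between about 310 and 400 nm. A buried residue usually peaks near 330 nm or below, and an exposed one near 350 nm, which means a background with its own peak could change the classification.

The five phenylalanines absorb negligibly at 295 nm, and there is no tyrosine, tag or ligand to contribute. A contaminating protein could be richer in tryptophan, but at under 1% it is unlikely to move the maximum unless the domain is severely quenched. Clean Tris and NaCl are essentially nonfluorescent, and any trace impurities will also be present in matched buffer.

Aggregates would scatter light into the blue edge, and buffer would not reproduce that. However, this is a dilute, folded monomer in moderate salt, well above its isoelectric point, so I have little reason to expect them. One tryptophan at 8 µM should give an absorbance of only about 0.01 to 0.02 at 295 nm over a centimetre, making inner filtering negligible.

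Water itself does matter. Its Raman band lies about 3,400 wavenumbers from the excitation, which puts it near 328 nm, just where a buried tryptophan emits. Left in, it could pull the apparent maximum towards the blue, and spectral correction will not remove it because that only compensates for instrument response. The band is effectively identical in sample and buffer, though, so ordinary subtraction deals with it.

Please bring a few millilitres of the same batch of 20 mM Tris, pH 8.0, with 150 mM NaCl, ideally from the final dialysis or gel filtration. Run it in the same quartz cuvette at 22 °C with identical settings, scanning from 305 to 450 nm, and subtract it before reading the maximum from the corrected spectrum. As the single check, confirm that no narrow bump or dip remains near 328 nm. I am confident that this matched buffer blank is all the background you need.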